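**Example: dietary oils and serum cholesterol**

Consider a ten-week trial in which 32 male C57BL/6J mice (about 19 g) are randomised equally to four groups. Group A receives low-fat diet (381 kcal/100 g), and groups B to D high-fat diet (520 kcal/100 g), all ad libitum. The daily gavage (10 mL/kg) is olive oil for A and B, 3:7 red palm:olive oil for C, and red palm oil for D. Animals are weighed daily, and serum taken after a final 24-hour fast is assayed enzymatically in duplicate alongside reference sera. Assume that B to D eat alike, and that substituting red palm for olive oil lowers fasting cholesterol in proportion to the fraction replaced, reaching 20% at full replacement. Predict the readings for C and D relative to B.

I'll start with what the gavage adds. A 19 g mouse receives 0.19 mL of oil, or about 1.6 kcal a day, against a rough food intake of 10 to 13 kcal. That is appreciable, and it means A is not truly a low-fat control. But B, C and D get the same volume per kilogram of oils with nearly identical energy density, and they eat alike. Any energy difference among them should be well under 1% of intake, far too small to imitate or hide a 20% change in cholesterol.

Next I wonder whether the assay reads all three groups equally. Red palm oil is rich in carotenes, which absorb near the roughly 500 nm readout of the usual enzymatic assay, and reference sera would not correct for colour in individual samples. To matter, though, the pigment would have to accumulate enough to register after serum is diluted about a hundredfold in reagent. Mice cleave carotenes efficiently in the intestine and circulate very little intact, so I expect negligible interference. The 24-hour fast also clears the turbidity from the last oil dose, and the assumed effect already refers to fasting cholesterol.

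That leaves the proportional calculation. C replaces 30% of the olive oil, giving 0.3 × 20%, or a 6% reduction, while D gets the full effect. I predict that C will read about 94% of B, and D about 80% of B.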